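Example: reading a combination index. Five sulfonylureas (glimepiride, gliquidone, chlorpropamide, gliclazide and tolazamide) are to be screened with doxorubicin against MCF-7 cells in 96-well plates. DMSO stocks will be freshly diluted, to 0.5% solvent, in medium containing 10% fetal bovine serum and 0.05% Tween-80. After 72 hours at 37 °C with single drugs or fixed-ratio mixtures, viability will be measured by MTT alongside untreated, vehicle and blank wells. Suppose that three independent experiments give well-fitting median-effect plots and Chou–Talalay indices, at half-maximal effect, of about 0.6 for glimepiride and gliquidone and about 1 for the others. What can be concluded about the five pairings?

The index sums each drug's dose in the mixture divided by the dose needed alone for the same effect. A value near 1 indicates additivity, while 0.6 means the mixture needs roughly 40% less drug than additivity predicts.

That reading could mislead if the compounds decomposed or reacted together over 72 hours. However, sulfonylureas hydrolyse mainly in acid and are largely present as fairly stable anions at the pH of medium. Reaction with doxorubicin's amine would be negligible in dilute aqueous solution at 37 °C. The dilutions are fresh, and any modest loss would also occur in the single-drug wells from which the index is calculated. Chemical instability is therefore not a credible explanation for the difference.

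With good median-effect fits and agreement across three experiments, the indices can be read as they stand. Glimepiride and gliquidone are synergistic with doxorubicin in MCF-7 cells at half-maximal effect in this assay, whereas chlorpropamide, gliclazide and tolazamide are approximately additive.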